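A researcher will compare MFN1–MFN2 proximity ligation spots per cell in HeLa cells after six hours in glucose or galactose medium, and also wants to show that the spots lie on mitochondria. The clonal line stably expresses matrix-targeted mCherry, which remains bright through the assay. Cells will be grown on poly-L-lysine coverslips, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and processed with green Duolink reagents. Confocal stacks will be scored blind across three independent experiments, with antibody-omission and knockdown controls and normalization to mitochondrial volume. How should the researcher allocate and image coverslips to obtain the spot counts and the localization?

The task requires two measurements, spot number and spot position, so the question is whether one coverslip can supply both. That depends first on whether the mitochondrial marker survives processing. Potential-dependent dyes can be unreliable through fixation and permeabilization, but matrix mCherry is crosslinked in place and is stated to remain bright. No parallel coverslip or additional mitochondrial antibody is therefore needed.

Spectral overlap comes next. Green Duolink products are excited near 488 nm and mCherry near 561 nm, so sequential acquisition separates them well. Any green background from the reporter would also appear in the antibody-omission controls, which use the same line, while the knockdowns test whether the spots depend on the mitofusins.

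Geometry could complicate localization, because the mitofusins occupy the outer membrane while mCherry fills the matrix. That separation is only tens of nanometres, well below confocal resolution, although the amplified product is larger and may appear at a tubule's edge. Scoring three-dimensional distance to the mitochondrial mask accommodates this and avoids the false overlaps created by projections.

Galactose could also alter the denominator by elongating the network or changing reporter brightness. Six hours should do little to a stable protein pool in a clonal line, and the planned volume normalization addresses differences in mitochondrial amount. Having both channels in each cell allows that cell's count to be divided by its own volume, which separate coverslips would prevent.

The researcher should therefore use the same coverslips for counting and localization, allocating glucose, galactose and the planned controls to each of the three experiments. Each field is imaged once as a sequential green and red stack spanning the whole cell, with identical settings across conditions. Those stacks yield spots per cell, spots per mitochondrial volume and the fraction on or touching mitochondria, compared with the experiment as the replicate. This arrangement is very likely to answer both questions without extra samples.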